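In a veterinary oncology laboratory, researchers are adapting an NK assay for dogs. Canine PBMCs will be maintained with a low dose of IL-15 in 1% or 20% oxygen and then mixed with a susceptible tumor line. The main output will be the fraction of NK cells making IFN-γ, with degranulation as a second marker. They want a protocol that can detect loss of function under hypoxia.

Suppose a fraction f of control cells has divided, responding at rate d, below the undivided rate u. The control reads (1 − f)u + fd, which sinks as f grows and can pass beneath a suppressed, nondividing hypoxic culture. Human PBMCs appear to behave this way: both markers are suppressed on day 3, but by day 7 IFN-γ reverses and degranulation matches, while killing remains weak. So start with unsorted PBMCs on day 3, and judge week-old cultures by target death. Dogs may differ, so pilot both harvests and measure f by dye dilution.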